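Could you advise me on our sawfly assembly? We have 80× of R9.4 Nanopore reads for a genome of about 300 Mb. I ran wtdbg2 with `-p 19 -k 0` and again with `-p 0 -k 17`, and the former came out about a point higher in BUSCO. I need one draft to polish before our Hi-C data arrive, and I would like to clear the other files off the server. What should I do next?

People usually keep the top scorer, but that can waste genes and joins, because your compressed and ordinary k-mer runs may have assembled different regions. Before deleting anything, list the BUSCO genes complete only in the runner-up, and align the drafts to spot bridged gaps. If either turns up, run quickmerge with your leader as query, `-ml 10000`, and `-l` around the runner-up's N50. This is not widely tested, so accept the merge only if, before polishing, it beats both on completeness and contiguity, with reasonable size and little added duplication.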